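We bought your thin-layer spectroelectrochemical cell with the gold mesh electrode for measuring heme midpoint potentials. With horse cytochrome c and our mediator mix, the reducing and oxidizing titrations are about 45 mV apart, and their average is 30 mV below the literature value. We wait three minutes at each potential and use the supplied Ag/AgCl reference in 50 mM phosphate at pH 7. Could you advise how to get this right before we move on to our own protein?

The 45 mV gap most likely means the cell has not reached equilibrium, while the low average points to a separate reference offset. I would fix the gap first, because averaging lagging curves is unreliable.

- Check the waiting time by stepping to near the midpoint and following 550 nm until it stops changing. This may take ten minutes or more. Use that plateau as your criterion at every potential, with steps of 20 to 25 mV.
- If settling is slow, make sure your mediators cover the region around +260 mV versus SHE, as many mixes favor lower potentials. Try ferricyanide and diaminodurene at 20 to 50 micromolar each. Add 100 mM KCl to reduce resistance, clear any bubbles, and confirm that the beam passes only through the mesh.
- If it remains slow, protein has probably fouled the gold. Clean the mesh according to the cell instructions, soak it in about 1 mM 4,4'-dipyridyl disulfide for 15 minutes, and rinse. This promotes direct electron transfer to cytochrome c.
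- For the offset, check the filling solution and conversion. At 25 °C, add about 197 mV for saturated KCl or 210 mV for 3 M KCl. Measure your reference against a trusted one in KCl with a high-impedance voltmeter, and refill or replace it if matching types differ by more than about 5 mV. If yours is a bare chloridized wire, it needs a fixed chloride concentration and its own calibration, since phosphate alone leaves its potential poorly defined.

To separate cell problems from protein problems, run ferricyanide alone in the same electrolyte. Persistent hysteresis then implicates resistance, contacts or cell assembly. If only cytochrome c misbehaves, try fresh protein.

You are ready to move on when both directions agree within about 10 mV, the midpoint is near +260 mV, and the Nernst slope is close to 59 mV. For your own protein, choose mediators that bracket its expected potential and exclude oxygen carefully.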